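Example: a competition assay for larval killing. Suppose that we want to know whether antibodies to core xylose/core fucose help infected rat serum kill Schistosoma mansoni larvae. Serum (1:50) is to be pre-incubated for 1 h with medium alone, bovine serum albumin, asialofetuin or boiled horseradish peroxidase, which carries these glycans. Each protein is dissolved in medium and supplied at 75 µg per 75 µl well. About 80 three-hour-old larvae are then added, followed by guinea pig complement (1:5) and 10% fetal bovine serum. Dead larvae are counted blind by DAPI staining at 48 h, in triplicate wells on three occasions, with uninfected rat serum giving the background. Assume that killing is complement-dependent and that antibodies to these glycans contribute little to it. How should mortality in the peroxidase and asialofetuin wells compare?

Mortality should be about the same in the peroxidase and asialofetuin wells. Both should be close to the albumin and medium-only wells, and above the background with uninfected serum.

Peroxidase occupies the antibodies that recognise core xylose/core fucose, but we have assumed that these do little of the killing. Antibodies to other surface antigens remain free to bind the larvae and fix complement. Asialofetuin lacks these core modifications and serves as the control for adding a glycoprotein.

Could peroxidase protect the larvae anyway, by forming immune complexes that use up complement? To do so, it would have to consume most of a generous supply. At 1 mg/ml, peroxidase is roughly 20 µM. Serum diluted 1:50 supplies roughly 1–2 µM total IgG, of which only a small fraction recognises these glycans. Antigen is therefore probably in excess by a hundredfold or more, which favours small complexes that fix complement poorly. So little antibody, even if some binds to aggregates left by boiling, is unlikely to exhaust guinea pig complement at 1:5. Boiling also largely removes the enzyme's activity, and dissolving every protein in medium keeps the wells otherwise comparable.

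With about 80 larvae per well, counting variation alone will move individual wells by roughly five percentage points. Expect scatter of that order or somewhat more, with no consistent reduction in killing by peroxidase across the three occasions.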